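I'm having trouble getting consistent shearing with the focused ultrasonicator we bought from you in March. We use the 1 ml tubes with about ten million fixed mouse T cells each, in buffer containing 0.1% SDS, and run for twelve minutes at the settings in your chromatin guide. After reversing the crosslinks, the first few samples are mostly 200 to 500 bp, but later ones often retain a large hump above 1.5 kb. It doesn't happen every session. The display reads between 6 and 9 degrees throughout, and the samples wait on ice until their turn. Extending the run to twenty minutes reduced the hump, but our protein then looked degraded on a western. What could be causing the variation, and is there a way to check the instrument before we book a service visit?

My best bet is that the water bath changes during the session, through either dissolved gas or a falling water level. Both reduce the energy reaching the sample while the temperature reads normally. Use fresh deionised water, degas for the full time in your manual (typically 30 to 60 minutes on models that require it), and leave the pump running. Check the level with the holder in place before each sample, and make sure the degassing intake stays submerged.

The next possibility is the wait on ice. Cells and nuclei settle and clump, and SDS can precipitate, although that is less likely at 0.1% unless the buffer contains potassium. Resuspend each sample just before its turn and check for cloudiness or crystals. Fill tubes to the full specified volume, avoid bubbles and seat them identically. Also check whether later samples spent longer in formaldehyde, since overfixed chromatin resists shearing. Use fresh methanol-free formaldehyde and time each quench, typically after 5 to 10 minutes at 1%.

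To separate these, divide one pooled preparation among four fresh tubes. Run the first immediately and the second at the end of a normal session, handled as usual. Run the third straight afterwards, thoroughly resuspended, and the fourth, also resuspended, after restoring the water level and degassing again. Recovery in the third implicates sample handling, while recovery only in the fourth implicates the bath. If all four shear well, suspect fixation differences, but repeat the test because the fault is intermittent.

To check the instrument alone, shear identical aliquots of purified genomic DNA at the start and end of a session, using our DNA protocol and its specified tubes. If those differ despite a correctly filled, degassed bath, or both miss the expected size, book the visit and send us the traces, serial number and any run logs.

Meanwhile, stay at twelve minutes with protease inhibitors, since the longer run is probably damaging your protein.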